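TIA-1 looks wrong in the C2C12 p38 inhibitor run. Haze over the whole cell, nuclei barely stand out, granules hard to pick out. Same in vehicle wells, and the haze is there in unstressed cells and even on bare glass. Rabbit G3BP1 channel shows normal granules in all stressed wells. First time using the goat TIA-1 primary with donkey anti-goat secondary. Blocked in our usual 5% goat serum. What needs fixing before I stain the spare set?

The goat serum block is almost certainly the problem. Your anti-goat secondary binds the goat IgG coating both cells and glass, while the rabbit channel is unaffected.

Block the spare set for an hour in 5% normal donkey serum, or 3% IgG-free BSA, and use that for both antibody diluents too. Avoid milk and ordinary BSA, since bovine IgG can cross-react. If your G3BP1 secondary is goat anti-rabbit, replace it with cross-adsorbed donkey anti-rabbit, or the anti-goat will bind that too.

First test one stressed well, one unstressed well and one without TIA-1 primary. Expect clean glass, mainly nuclear TIA-1 at rest, and granules overlapping G3BP1 after stress. If haze remains without primary, dilute the secondary further. If the spares are already goat-blocked, use a mouse TIA-1 primary instead.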